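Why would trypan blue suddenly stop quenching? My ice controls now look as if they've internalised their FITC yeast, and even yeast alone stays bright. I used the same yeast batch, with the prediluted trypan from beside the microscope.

My bet is that the trypan is too dilute. The bottle by the microscope is meant for counting, and may have been diluted well below the 0.4% stock, or have lost dye as precipitate. It can still stain dead cells while being too weak to quench, particularly once you dilute it again into your sample. Since yeast alone stays bright, the fault is in the quench, and there's no reason to think that your ice controls have eaten anything.

To check, take yeast alone and compare no trypan, the suspect bottle, and fresh 0.4% stock mixed 1:1 with the sample to give 0.2% final. Read after a minute or two at identical settings, with the dye still present. If the fresh stock removes most of the green signal, you have your answer.

If both fail, make sure that no wash has crept in before reading, because quenching weakens when the dye is removed. Next, try trypan at 1 to 2 mg/mL in citrate-buffered saline at about pH 4.5. Many quenching recipes use this because acid itself dims FITC, so if your usual solution was acidic, a neutral counting solution would be noticeably worse. Also check that you're using a green bandpass filter, since bound trypan fluoresces red and can leave yeast looking bright through a longpass filter.

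Should you still get incomplete quenching, mark the outside yeast with a brief calcofluor white stain on ice instead. It labels exposed yeast walls but doesn't enter intact cells.

For the repeat, keep a dedicated, filtered bottle of trypan and test it on yeast alone before committing any cells. Quench each sample just before reading, and use live cells, because trypan enters fixed or dead ones and quenches the internal yeast too. The affected run only tells you about total cell-associated yeast, so don't report it as uptake.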